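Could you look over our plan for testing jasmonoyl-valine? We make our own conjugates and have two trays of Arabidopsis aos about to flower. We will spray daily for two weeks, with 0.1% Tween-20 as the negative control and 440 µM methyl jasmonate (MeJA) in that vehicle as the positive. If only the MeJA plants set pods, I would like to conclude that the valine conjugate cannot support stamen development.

That conclusion would blame the molecule for a failure that the known active hormone shares. Homemade jasmonoyl-isoleucine (JA-Ile) sprayed on aos leaves the plants essentially sterile, although MeJA rescues them dependably. Pods on your MeJA plants therefore cannot show that an active conjugate would have worked.

Set aside plants for JA-Ile now. Match the valine conjugate's concentration, vehicle, spraying method and treatment days exactly. Keep your MeJA recipe, but move that group to separate housing so that its vapour cannot rescue the others. At scoring, compare JA-Ile with MeJA before interpreting the candidate.

If MeJA alone gives pods, do not count on a stronger spray or a dip to fix things. There is no established way to make JA-Ile rescue. You could try applying a stock of verified potency inside the buds of a few plants, checking that they set pods repeatably before moving the candidate to that route.

Call a podless valine treatment inconclusive, and change that verdict only when it comes from a setup in which matched JA-Ile reproducibly restores fertility.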